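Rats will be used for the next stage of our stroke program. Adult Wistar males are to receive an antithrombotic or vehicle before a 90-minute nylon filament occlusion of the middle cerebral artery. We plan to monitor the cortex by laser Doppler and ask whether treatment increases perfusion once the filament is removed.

1. Run a few vehicle rats with the usual filament first. In young male C57BL/6 mice under isoflurane, flow rebounds to roughly 85% of baseline after an hour with bare nylon, which can conceal a drug benefit. Rats need their own check.
2. Confirm occlusion below 20% of baseline and record for 60 minutes after withdrawal. This reveals whether a deficit exists, though not its cause or treatability.
3. If flow stays consistently low, exclude a tied common carotid, perforation and probe movement. Then keep your filament, because there is already room for improvement.
4. If flow returns near baseline, pilot collagen-coated against bare filaments. The mouse recipe is to dip heat-blunted 6-0 nylon repeatedly in 1 mg/ml collagen suspension and air-dry it, leaving about 5 µg. A rat-sized filament may need a different load.
5. Provide extra postoperative care, since in mice coating cuts recovery to about a third of baseline and roughly doubles the infarct.
6. Adopt coating if the pilot gives a reproducible deficit with acceptable survival.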